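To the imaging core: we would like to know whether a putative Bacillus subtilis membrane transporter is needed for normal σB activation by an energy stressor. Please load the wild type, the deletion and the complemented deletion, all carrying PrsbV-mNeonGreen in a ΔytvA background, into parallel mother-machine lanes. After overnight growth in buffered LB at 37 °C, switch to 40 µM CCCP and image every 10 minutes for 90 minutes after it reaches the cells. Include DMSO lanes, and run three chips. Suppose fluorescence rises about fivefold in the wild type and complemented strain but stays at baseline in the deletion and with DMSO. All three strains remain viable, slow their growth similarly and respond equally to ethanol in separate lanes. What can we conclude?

The deletion loses the response and complementation restores it, which makes a polar effect or a stray mutation unlikely. The DMSO lanes cover solvent, medium switching and illumination, and removing YtvA takes away the main route by which blue excitation light would activate σB.

Slower growth could raise fluorescence without induction, because a stable protein is diluted less. With a doubling time near 25 minutes, complete arrest and unchanged synthesis would give at most about a 3.5-fold rise in 90 minutes. That generous ceiling falls short of fivefold. More decisively, the deletion slows similarly and stays flat, so dilution cannot readily explain the difference between strains.

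Delivery deserves a thought, since CCCP is hydrophobic and can partition into PDMS. However, diffusion along a short growth channel takes seconds, continuous flow replenishes the drug, and you time the experiment from its arrival. Comparable growth inhibition across three chips indicates that the deletion receives an effective dose. It also argues against the transporter simply being needed to admit CCCP.

Could the mutant activate σB but fail to show it? The ethanol response demonstrates a working reporter and core σB machinery. CCCP can lower cytoplasmic pH and slow translation, but hiding a fivefold rise would require a large effect peculiar to the deletion, which fits poorly with its similar growth and viability. Maturation of mNeonGreen takes on the order of tens of minutes or less, comfortably inside your window, and the stable protein should preserve even a brief pulse between frames.

I would conclude, with high confidence, that the transporter is needed for normal σB activation by 40 µM CCCP under these conditions, and is dispensable for the ethanol response. This does not establish direct sensing, a requirement under every energy stress, or the absence of a later response. Provided the difference holds in each chip, treated as the unit of replication, I would report it without further experiments.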